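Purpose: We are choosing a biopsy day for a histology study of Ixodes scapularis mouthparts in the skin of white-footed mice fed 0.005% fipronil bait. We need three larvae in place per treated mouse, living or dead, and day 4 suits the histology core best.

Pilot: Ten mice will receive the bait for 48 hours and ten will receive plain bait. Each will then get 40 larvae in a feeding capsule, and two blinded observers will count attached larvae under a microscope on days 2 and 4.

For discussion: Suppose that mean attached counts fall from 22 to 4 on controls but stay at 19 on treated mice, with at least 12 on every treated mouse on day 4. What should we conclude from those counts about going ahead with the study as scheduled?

The fall from 22 to 4 on controls is what we would expect from healthy larvae, which usually engorge and drop off after about three or four days. A steady 19 on treated mice most likely means that fipronil killed or paralysed the larvae before they finished feeding, leaving them anchored in the skin. Attachment counts cannot tell us whether they are alive, which would matter in an efficacy trial. We need mouthparts in skin, living or dead, so the pilot counts the thing we need.

A good mean could hide a few mice with too few larvae, but our worst mouse has 12, four times the requirement. We could lose three quarters of those during collection and sectioning and still have three. Ten mice cannot guarantee every future animal, though with a mean of 19 and none below 12, a mouse with fewer than three should be rare.

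Counting error is also unlikely to close that gap. A dead larva lying against the skin might occasionally be scored as attached, but two blinded observers using a microscope would have to be wrong about ten of the twelve on our worst mouse. The capsule probably protects dead larvae from grooming, so the result applies to the capsule setup we piloted. Nor are we extrapolating across time, since we counted on day 4 itself and saw no net loss over the preceding two days.

Some controls will probably have fewer than three larvae by then, but our requirement concerns treated mice, so that does not count against the schedule. The area we sample could matter more. If twelve larvae are spread over roughly a square centimetre, a randomly placed 4 mm punch would catch only one or two. They are visible under the microscope, so we can choose where to cut.

On these counts, we can be quite confident that day 4 will supply enough larvae on treated mice. We should go ahead as scheduled, taking the biopsies around visibly attached larvae.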